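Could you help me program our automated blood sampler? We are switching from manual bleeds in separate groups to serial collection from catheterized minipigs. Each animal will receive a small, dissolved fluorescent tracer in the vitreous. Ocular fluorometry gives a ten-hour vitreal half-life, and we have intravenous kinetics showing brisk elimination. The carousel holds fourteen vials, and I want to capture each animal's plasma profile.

Spread the vials across early and late times: predose, then 0.5, 1, 2, 4, 7, 10, 14, 18, 22, 26, 30, 45 and 60 hours. Clustering them early assumes immediate passage into blood, yet a holding stage nearly as slow as vitreal loss can shift the maximum to 10–24 hours. Other molecules peak promptly, and experience differs between laboratories, so verify your tracer's behavior.

Beforehand, simulate direct input and a vitreous → transit → blood chain with transit half-lives of roughly 3–30 hours. Afterward, estimate the transit rate from plasma, keeping your fluorometry and intravenous rates constant.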